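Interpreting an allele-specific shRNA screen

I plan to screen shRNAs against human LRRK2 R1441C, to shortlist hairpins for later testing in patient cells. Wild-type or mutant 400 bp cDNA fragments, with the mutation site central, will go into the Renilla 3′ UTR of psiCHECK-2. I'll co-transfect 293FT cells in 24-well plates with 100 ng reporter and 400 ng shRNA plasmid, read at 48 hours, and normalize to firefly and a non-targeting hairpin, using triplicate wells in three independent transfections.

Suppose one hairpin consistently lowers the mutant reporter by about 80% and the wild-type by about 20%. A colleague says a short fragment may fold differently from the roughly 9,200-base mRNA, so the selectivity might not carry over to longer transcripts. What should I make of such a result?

Let's start with where the selectivity comes from. Our two reporters differ by one base, so the guide pairs fully with the mutant and has a mismatch against the wild-type. Because R1441C is a C-to-T change, that mismatch is A against C, which can slow Argonaute cleavage considerably when well placed. We get the same duplexes whatever the transcript's length.

Could folding override that? Structure can hide a target site, but much of the relevant pairing is local, and we have kept about 200 native bases on each side. Any distant contacts in full-length LRRK2 would probably affect both alleles similarly, changing potency more than preference. To erase the preference, they would have to bury the mutant site selectively. That is unlikely, especially in a coding region that ribosomes repeatedly unwind.

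Dose is more likely to move our numbers. Transient transfection supplies plenty of hairpin, and we currently have 20% of mutant signal remaining against 80% of wild-type, a fourfold difference. Weaker expression in patient cells could reduce mutant knockdown, while stronger expression could cost more wild-type. That affects the working dose, but hardly the case for shortlisting.

So we should read this as real allele discrimination and take the hairpin forward. The preference will probably carry over, although the exact percentages may not, and we don't need a longer reporter first. In the heterozygous patient cells, we can titrate the hairpin, measure each allele by allele-specific RT-qPCR or amplicon sequencing, and check total LRRK2 protein.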